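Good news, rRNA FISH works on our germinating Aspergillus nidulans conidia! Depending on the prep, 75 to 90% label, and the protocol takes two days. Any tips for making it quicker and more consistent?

That's a good result for a fungus. My best bet for the variation is uneven wall permeability, since dormant and barely swollen conidia admit probe much less readily than germlings. Score your existing images by stage. If the negatives are mostly small, round spores, tighten up germination. If germlings are dark too, work on digestion.

For more even germination, harvest plates of the same age, filter through Miracloth and inoculate at a fixed density, around 100,000 to a million per mL, because crowding inhibits germination. Fix by appearance, typically after six to eight hours at 37°C. For digestion, use single-use aliquots of one enzyme lot and compare half, normal and double your usual time. If you don't digest yet, try 10, 20 and 40 minutes with a glucanase and chitinase mix. Choose the shortest treatment that labels well, since overdigested cells lose ribosomes.

The biggest time saving is probably hybridization. If yours runs overnight, try two to three hours at the same stringency, which is usually enough for rRNA oligos. Germinating directly on coverslips also removes the spins, and 30 to 60 minutes in 4% formaldehyde should suffice. If labeling stays patchy, PNA probes cost more but penetrate better and hybridize in about an hour.

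Keep a large fixed batch in 50% ethanol in PBS at minus 20°C. Including some in every run separates culture variation from staining variation.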